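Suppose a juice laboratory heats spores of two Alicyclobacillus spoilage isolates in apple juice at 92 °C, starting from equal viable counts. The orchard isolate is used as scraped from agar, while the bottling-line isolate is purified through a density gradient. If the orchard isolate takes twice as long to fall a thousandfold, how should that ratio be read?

Only one isolate is purified. Writing t for the thousandfold kill time:

t(orchard, crude)/t(line, pure) = [t(orchard, crude)/t(orchard, pure)] × [t(orchard, pure)/t(line, pure)].

Only the last factor compares isolates fairly. The crude-to-pure ratio exceeds one for plate-grown Bacillus subtilis and B. cereus in dense aqueous suspension at 90–93 °C. For Alicyclobacillus in juice, that is a risk to test.

Split two independent harvests per isolate into crude and purified portions, matching preheating, storage and counts. Read each t directly from paired survival curves in juice at 92 °C. Rank the isolates only at equal cleanup.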